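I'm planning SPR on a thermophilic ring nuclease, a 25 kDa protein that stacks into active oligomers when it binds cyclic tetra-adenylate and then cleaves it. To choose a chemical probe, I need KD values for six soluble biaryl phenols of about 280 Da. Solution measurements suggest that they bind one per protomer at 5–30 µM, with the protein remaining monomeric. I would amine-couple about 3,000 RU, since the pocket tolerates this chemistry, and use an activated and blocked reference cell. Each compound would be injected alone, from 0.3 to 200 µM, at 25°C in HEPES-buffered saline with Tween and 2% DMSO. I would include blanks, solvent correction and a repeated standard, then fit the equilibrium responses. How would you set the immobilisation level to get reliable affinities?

Your compounds are small relative to the protein, so the level has to be set by how much signal they can give. With one site per protomer, the maximum response is 280 divided by 25,000, multiplied by 3,000 RU, or about 34 RU. The pocket tolerates coupling, but even if only half the protein stayed active you would have about 17 RU, which is comfortably measurable. DMSO mismatches can produce signals of that size, but your reference cell, blanks and solvent correction address them, and the repeated standard will reveal any loss of activity.

Does the stacking call for a particular density? It could if you were measuring cyclic tetra-adenylate binding, because tethered protomers might be unable to assemble, and cleavage would complicate the response. But you are injecting each phenol alone, and the solution measurements indicate that they bind a protein that stays monomeric. There is no nucleotide to trigger assembly and no sign that the site needs a neighbouring subunit. You therefore have no reason to crowd the protomers together or to keep them unusually far apart.

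The other usual reasons for a sparse surface are mass transport and rebinding. These distort rate constants, but they do not shift an equilibrium plateau, and small compounds with micromolar affinities generally reach that plateau quickly. Dropping to 1,000 RU would cost you two thirds of your signal for little benefit. Your concentration range also suits the fit, since 200 µM gives about 87% occupancy for a KD of 30 µM and about 98% for 5 µM. Biaryl phenols can be sticky at the top of such a range, but Tween reduces that, and substantial extra binding would show as responses that keep climbing past the expected maximum.

I would couple about 3,000 RU and run the experiment as you have described it. I am fairly confident that it will give affinities good enough to choose your probe, although two compounds with very similar values may be effectively tied.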